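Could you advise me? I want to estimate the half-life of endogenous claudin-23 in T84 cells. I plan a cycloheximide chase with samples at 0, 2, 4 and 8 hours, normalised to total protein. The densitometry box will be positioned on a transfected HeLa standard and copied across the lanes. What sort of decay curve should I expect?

You may get no meaningful curve. Copying that box assumes that everything you want shares one property with your standard, and any form without it drops out of the count. Immunologists run into this when they collect mutated B cells by the marker GL7. They miss a whole population, probably because the marker fades as the cells mature.

Your box is their sorting gate. It could leave you fitting background, or assigning the lifetime of a minor form to the whole protein.

The particular fact you need is that T84 claudin-23 migrates at about 130 kDa, against 32 kDa in transfected HeLa. It is probably an oligomer that SDS fails to separate, although this is thinly documented. Before the chase, compare two independent knockdowns with a non-silencing control, using your intended lysis and heating conditions. Image complete lanes spanning 15 to 250 kDa. Place your boxes on every band that the knockdowns deplete, and fit the decay of that signal.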